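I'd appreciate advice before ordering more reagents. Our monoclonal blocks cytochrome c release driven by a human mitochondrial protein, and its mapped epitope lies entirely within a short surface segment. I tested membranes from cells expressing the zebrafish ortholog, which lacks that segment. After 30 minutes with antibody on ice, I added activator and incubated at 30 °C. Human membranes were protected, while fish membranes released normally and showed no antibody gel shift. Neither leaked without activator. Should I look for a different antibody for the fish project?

Yes, look for a different one. The deciding fact is that the zebrafish protein lacks the segment containing the whole epitope.

A negative result after incubation on ice deserves a second look when the ortholog has the binding site but may engage the antibody slowly. In that case, time at assay temperature before activation can reveal inhibition. Your fish protein has no such site to occupy, so a warmer or longer incubation will not rescue it. The absent shift and normal release are what you should expect.

Record that the antibody did not inhibit the zebrafish ortholog, giving your conditions and noting the missing epitope. Next, choose candidates raised against the fish protein or against a region it retains. Check that they recognize the native protein, since a band on a denaturing blot does not establish that. Then test them for inhibition, including an isotype control and samples without activator. In the meantime, membranes from matched cells lacking the fish protein can show whether release depends on it.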